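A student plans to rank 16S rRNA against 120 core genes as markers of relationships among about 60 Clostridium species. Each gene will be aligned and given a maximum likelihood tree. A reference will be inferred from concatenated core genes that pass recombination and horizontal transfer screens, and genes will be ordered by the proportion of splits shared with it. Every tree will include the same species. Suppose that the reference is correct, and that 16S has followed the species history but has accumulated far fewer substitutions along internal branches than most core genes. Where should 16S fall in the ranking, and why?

A gene can recover a split reliably only if substitutions occurred on the branch that defines it. Where 16S has few or none, the tree program will usually still return a bifurcation, chosen largely by noise. Following the right history therefore does not guarantee recovering it.

You might worry that the scoring treats these weak guesses as harshly as strongly supported conflicts. It does, but every gene faces the same rule on the same species, and the aim is to find which markers recover the relationships. Weighting by support could rearrange close neighbours, but it would not supply the correct splits that 16S lacks. Collapsing weak branches would simply show that its failures are mostly unresolved relationships.

Alignment and tree building could also penalize faster genes, through misaligned or saturated sites, giving slowly evolving 16S an advantage. Clostridium is diverse enough for this to affect some deep branches. To reverse the result, however, it would have to erase the extra information in most of the 120 genes. That is unlikely, since conserved coding genes generally align well and keep useful signal at first and second codon positions. At about 1,500 bases, 16S also has too little length advantage to offset far fewer informative changes.

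You should expect 16S to rank low, below most core genes, although very short or highly conserved genes may do worse. The reason is insufficient phylogenetic signal, so its mismatches should concentrate on short, poorly supported branches and would not indicate horizontal transfer.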